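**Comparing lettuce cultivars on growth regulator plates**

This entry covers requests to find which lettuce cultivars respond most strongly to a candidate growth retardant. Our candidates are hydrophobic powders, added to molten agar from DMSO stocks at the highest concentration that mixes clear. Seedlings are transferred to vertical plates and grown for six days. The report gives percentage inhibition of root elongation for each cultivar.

A final length alone will understate sensitivity if the compound stops acting early. Poorly soluble rapamycin can do so within two days in Arabidopsis, though the evidence is sparse, so check each candidate.

1. Mark tips at transfer and daily, because totals conceal recovery.
2. Divide each day's mean treated elongation by that cultivar's solvent mean for that day, because normal growth varies with cultivar and age.
3. If ratios rise towards 1, compare cultivars over one early, inhibited interval, because later days dilute differences. If inhibition persists, totals suffice.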